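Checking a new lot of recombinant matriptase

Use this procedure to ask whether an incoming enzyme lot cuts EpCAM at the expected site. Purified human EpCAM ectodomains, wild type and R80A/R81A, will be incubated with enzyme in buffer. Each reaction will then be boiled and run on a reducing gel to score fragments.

1. Keep R80A/R81A as the negative control. It causes null-like disease in homozygous mice, where R80Q or R80L is preferable, but here it only has to resist cutting in a tube.
2. Digest equal amounts of both proteins under identical conditions, so that differences reflect the site.
3. Include enzyme-free samples to reveal prior degradation, and the current lot as a reference.
4. Accept the new lot if it cuts wild type as the reference does and yields no corresponding fragment from the double mutant.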